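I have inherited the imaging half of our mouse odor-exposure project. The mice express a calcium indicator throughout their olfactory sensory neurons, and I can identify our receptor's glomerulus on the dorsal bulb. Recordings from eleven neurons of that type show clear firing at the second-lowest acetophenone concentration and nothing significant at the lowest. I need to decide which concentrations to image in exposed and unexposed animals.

I'll keep the lowest concentration. Eleven cells could easily hide a slight rate increase, whereas the glomerulus pools many converging axons on every trial. With N axons, signal-to-noise improves by up to √N, potentially enough to overcome optical noise. I'll measure whole-glomerulus ΔF/F, average repeats per mouse, and check for a dose-dependent signal above solvent, since detection isn't guaranteed.

Before saying that exposure altered receptor sensitivity, I'll also need spike dose-response curves from both groups. Presynaptic inhibition, for example, could change terminal calcium while firing stays the same.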